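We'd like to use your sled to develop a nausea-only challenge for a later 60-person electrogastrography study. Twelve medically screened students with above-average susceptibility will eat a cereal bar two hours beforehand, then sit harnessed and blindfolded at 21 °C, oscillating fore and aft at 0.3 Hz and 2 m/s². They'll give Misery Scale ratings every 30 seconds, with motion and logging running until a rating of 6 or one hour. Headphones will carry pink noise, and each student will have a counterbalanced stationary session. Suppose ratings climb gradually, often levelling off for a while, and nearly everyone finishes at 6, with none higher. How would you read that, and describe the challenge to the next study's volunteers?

Let's start with what the ratings mean. On the Misery Scale, 2 to 5 cover symptoms such as warmth, dizziness and stomach awareness without nausea, 6 is slight nausea, and 10 is vomiting. Nearly everyone reaching 6 would therefore suggest that the sled reliably brings susceptible students to the onset of nausea.

Could something else be responsible? A cereal bar two hours earlier and a room at 21 °C are unlikely to sicken anyone, and the stationary session checks the effects of the harness, blindfold, noise and repeated questioning. If ratings stay low there, we can reasonably credit the motion.

The absence of ratings above 6 is harder to interpret, because both motion and logging end at 6. We could record a higher value only if someone skipped past it within 30 seconds. Stopping at a threshold caps a response only if that response subsides promptly when the stimulus ends, and motion sickness need not do so. It can accelerate sharply once nausea begins and keep building while the sled stops and the student unbuckles and stands. Someone could vomit two minutes later and still appear in our data as a 6.

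Nor do the gradual climbs and plateaus reassure us much, since they describe the stage before nausea. If the electrogastrography study needs several minutes of sustained nausea to resolve a rhythm of roughly three cycles per minute, it will depend on precisely the period we never observed.

I would read this as a challenge that induces slight nausea, with peak severity unknown, and I'm confident these data cannot justify calling it nausea-only. We should keep the stopping rule but continue ratings, recording any retching or vomiting, for roughly 30 minutes afterwards and until recovery. We should also tell volunteers: "The motion is intended to make you nauseated. We will stop when you report slight nausea, or whenever you ask, but symptoms may worsen or linger afterwards, and you may vomit."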